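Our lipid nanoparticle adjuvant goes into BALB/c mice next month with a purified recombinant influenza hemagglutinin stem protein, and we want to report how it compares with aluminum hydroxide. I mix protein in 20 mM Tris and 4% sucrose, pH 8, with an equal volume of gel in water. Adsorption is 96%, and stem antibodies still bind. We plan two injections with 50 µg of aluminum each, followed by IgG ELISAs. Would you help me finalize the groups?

Put salt in the alum arm first. Your finished mixture has an ionic strength near 5 mM, where stem protein can be almost fully adsorbed yet weakly immunogenic. Beating that benchmark would say little about your nanoparticles.

Prepare the protein in 10 mM Tris, 4% sucrose and 280 mM NaCl at pH 8. Your equal-volume mixing then gives 5 mM Tris, 2% sucrose and 140 mM NaCl. Watch for precipitation in the concentrate, and repeat both binding checks on the final mixture. A drop to 70–80% adsorption is tolerable. Keep mixing and standing times identical, and confirm consistent settling.

Give 0.1, 1 and 10 µg of protein, always with 50 µg of aluminum, alongside matching nanoparticle and protein-only groups. Bleed after both injections. If space permits, add alum in the same buffer without NaCl, since the supporting evidence is limited and does not fully separate salt from Tris concentration. Your benchmark should be whichever version raises more IgG across doses. With room for only one, keep the salt.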